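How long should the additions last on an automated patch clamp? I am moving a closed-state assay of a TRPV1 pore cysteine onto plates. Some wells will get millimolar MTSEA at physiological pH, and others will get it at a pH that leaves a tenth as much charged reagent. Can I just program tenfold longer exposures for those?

First add wells with 20-fold less MTSEA at unchanged pH, and compare time constants. At position 679 of the closed rat channel, a pH jump like yours gives only about twofold slowing, so your schedule could miss most of the decay. I strongly suspect near saturation.

If dilution stretches τ far less than 20-fold, I'd start by fitting τ = a + b/[MTSEA], letting a float. Keep that only if it predicts a third dose, and otherwise use doses where rate scales proportionally. Time the alkaline wells from their own pilot run.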